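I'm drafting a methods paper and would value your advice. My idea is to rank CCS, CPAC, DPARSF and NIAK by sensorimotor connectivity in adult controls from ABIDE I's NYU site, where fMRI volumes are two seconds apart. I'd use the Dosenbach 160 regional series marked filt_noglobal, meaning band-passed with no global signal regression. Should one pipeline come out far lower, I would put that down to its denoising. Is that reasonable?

First establish what each download contains. NIAK's filt_noglobal regional series in ABIDE I duplicate its nofilt_noglobal series and were never band-passed, unlike those of its three competitors. Take several people and compute the largest absolute difference between variants, expecting zero for NIAK. Next, view spectra at your 0.5 Hz sampling rate, where real filtering cuts power sharply beyond 0.1 Hz. NIAK remains far weaker even with filtering matched, and blaming denoising would be a guess. Build the ranking from nofilt_noglobal for every pipeline, and report the gap without assigning a cause.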